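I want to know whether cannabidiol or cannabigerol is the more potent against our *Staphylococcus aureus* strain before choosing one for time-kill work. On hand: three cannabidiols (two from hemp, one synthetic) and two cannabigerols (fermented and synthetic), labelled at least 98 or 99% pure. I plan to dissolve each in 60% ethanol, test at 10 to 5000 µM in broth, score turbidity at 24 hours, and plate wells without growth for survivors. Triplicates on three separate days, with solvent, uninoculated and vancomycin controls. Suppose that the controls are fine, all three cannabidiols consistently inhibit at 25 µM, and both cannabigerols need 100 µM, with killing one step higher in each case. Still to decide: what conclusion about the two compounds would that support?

I am looking at a fourfold gap, 25 against 100 µM, and the molecular weights are nearly identical, so it holds by mass too, at about 8 against 32 µg/mL. What could produce that gap other than the compounds themselves?

My first thought is that extraction, fermentation and synthesis leave different impurities, possibly including other active cannabinoids. At 98% purity, though, a 25 µM dose carries only about 0.5 µM of anything similar in size. That contaminant would have to be tens of times more potent than the main compound and present at similarly effective levels in both hemp and synthetic material. Alternatively, both cannabigerols would have to contain only about a quarter of the stated amount. With labels this high and agreement across different production routes, neither is credible. A dosing error of 1 or 2% is invisible on this scale.

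I also wonder about solubility, since both compounds are hydrophobic and will probably cloud the broth at the top of the range. That could make those wells hard to score, but my endpoints lie far lower, and the plating supports the same order without relying on turbidity. Different losses to plastic or broth components could influence the exact ratio, but the same losses would apply to time-kill work in the same system.

I would conclude that cannabidiol is the more potent against this strain under these conditions, by about fourfold within the resolution of my dilution steps, with no detectable effect of source. Both compounds are bactericidal one step above their inhibitory concentrations, taking killing to mean the usual 99.9% reduction. I would take any one of the cannabidiols into time-kill work at, say, 25, 50 and 100 µM, without assuming that the ranking extends to other strains.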